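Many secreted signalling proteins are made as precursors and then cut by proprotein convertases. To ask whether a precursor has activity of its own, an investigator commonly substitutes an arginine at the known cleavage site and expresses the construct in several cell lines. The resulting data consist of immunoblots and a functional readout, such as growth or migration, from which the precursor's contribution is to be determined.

Resistance to cleavage depends on the host as well as the construct. Cell lines contain different proteases, and some may cut outside the mutated site. Assuming complete resistance therefore underestimates mature protein and can assign its activity to the precursor. Human GDF15 R193A, for example, resists processing in SW480 but still yields mature-sized protein in Caco-2. A motif at residues 209–212 is an untested explanation. The evidence is narrow and does not show how common escape is, so check each host as follows.

1. Search the whole precursor, including the mature domain, for two arginines separated by two residues. Each match is only a candidate, because folding may conceal it.

2. Predict fragment masses at 0.11 kDa per residue, adding tags and glycans, and confirm which fragments retain the epitope. A cut 16 residues downstream removes under 2 kDa and can resemble normal maturation.

3. Express empty vector, wild type and mutant in every intended line, alongside one in which the mutation works. This is the decisive comparison. A C-terminal tag distinguishes construct products from endogenous protein.

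4. Blot conditioned medium under reducing conditions, so that disulfide-linked dimers do not confuse the sizes. Lysates can contain almost entirely precursor even with wild type, and then cannot validate a mutant.

5. Calculate the processed fraction as mature signal/(mature signal + precursor signal). Compare mutant with wild type within a line, since baseline processing varies. Retention of precursor in the extracellular matrix can inflate the value.

6. Where mature protein persists, apply convertase and metalloproteinase inhibitors separately. Examine a suspected backup site with a double mutant, verifying its secretion, or determine the product's N-terminus.

7. Assign a phenotype solely to the precursor only in hosts where mature protein is negligible. Elsewhere, replace the line or redesign the construct.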